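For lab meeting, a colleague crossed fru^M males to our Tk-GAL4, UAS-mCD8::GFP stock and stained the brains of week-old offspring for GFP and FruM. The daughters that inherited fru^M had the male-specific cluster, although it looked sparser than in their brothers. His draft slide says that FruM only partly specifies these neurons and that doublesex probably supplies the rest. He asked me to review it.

Treating fru^M/+ daughters as fully transformed is common, but it underestimates FruM's effect on this cluster. A single fru^M copy gives incomplete specification opposite a wild-type allele and the full male set opposite fru^4-40, for reasons still unknown. Before invoking doublesex, he should put that deficiency into the reporter stock and repeat the cross. He should count fru^M/fru^4-40 females alongside males of the same genotype, keeping fru^M/+ females separate. The hypomorphic fru^FLP cannot substitute for the deficiency. If the count recovers, the allele combination explains his sparse cluster.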